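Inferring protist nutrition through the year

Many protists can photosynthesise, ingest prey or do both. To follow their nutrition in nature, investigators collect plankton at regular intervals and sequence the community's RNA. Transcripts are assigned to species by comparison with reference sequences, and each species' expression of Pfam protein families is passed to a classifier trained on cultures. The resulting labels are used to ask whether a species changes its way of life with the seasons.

These labels can depend on the reference, because genes it lacks appear unexpressed. Resampling reads or adjusting cutoffs leaves those gaps in place. Therefore, bin the same data separately against at least two databases, using identical settings, and classify both sets. Within each bin, sum transcripts per million by KEGG pathway and compare photosynthetic with catabolic expression over time. Report a predicted shift only when both databases show it and the pathways fit. Otherwise, leave it unresolved. How often databases disagree is unknown, and confirmation requires feeding measurements.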